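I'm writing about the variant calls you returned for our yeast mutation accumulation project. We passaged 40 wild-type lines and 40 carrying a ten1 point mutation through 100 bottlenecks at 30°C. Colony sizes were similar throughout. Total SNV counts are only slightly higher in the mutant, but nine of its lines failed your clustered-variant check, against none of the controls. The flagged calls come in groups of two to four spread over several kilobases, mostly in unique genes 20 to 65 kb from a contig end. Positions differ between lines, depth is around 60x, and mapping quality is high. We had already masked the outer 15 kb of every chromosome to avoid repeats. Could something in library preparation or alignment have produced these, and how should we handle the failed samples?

These are probably real mutation clusters, so keep all nine lines in the analysis. Library or alignment artifacts would be unlikely to give well-mapped calls in unique genes, at different positions in each line, in only one genotype.

Ten1 protects telomeres with Cdc13 and Stn1. Occasional uncapping can allow resection 70 kb or more inward, and damage to the exposed strand, followed by translesion synthesis, leaves widely spaced clusters. Such events could extend well beyond your 15 kb mask and cover the flagged region, while involving too few cells to change colony size or total SNV counts much. That mechanism still needs testing for your allele, but nine of 40 against none is unlikely to be chance.

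First, confirm that those contig ends are true chromosome ends and that the nine lines weren't a separate library batch. Then inspect the reads. Real variants should appear in both orientations, at nearly 100% frequency in haploids or about 50% in diploids, and be absent from the ancestor. Low fractions or changes confined to read ends suggest library damage, while clipping or abnormal depth suggests misalignment or rearrangement. Sanger sequencing several clusters from fresh DNA will settle it. If you froze intermediate passages, check whether each cluster appeared all at once.

Next, look at strand bias. Resection removes the strand ending 5' at the telomere, so mutations within a cluster may favor the same reference base, with complementary patterns on left and right arms. Revisit uniquely mappable parts of the masked regions too, and check whether isolated SNVs are also enriched near ends.

Change the clustered-variant check from an exclusion to an annotation for all 80 lines, and restore any calls it removed, since your mutant total may be an undercount. Report isolated SNVs and clusters separately, counting each cluster as one event, and compare rates by distance from the telomere per callable base. Expect the excess to fade within roughly the outer 100 kb, though the reach may vary by allele and arm, so use sequence well beyond that as your baseline. To test the mechanism, compare a reporter about 30 kb from an end with an internal copy well over 100 kb in, with and without EXO1 or REV3.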